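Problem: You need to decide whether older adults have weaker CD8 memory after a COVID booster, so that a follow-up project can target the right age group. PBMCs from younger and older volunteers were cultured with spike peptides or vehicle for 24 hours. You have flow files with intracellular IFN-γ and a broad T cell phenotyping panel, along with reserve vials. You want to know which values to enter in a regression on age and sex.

The usual input is the vehicle-subtracted IFN-γ+ percentage of all CD8 T cells, but this partly measures MAIT abundance. During a day of culture, IFN-γ from specific cells sets off MAIT, γδ and NK cells, which can supply most positive events. MAIT cells are mostly CD8+ and decline in later life, so they can create an apparent age effect. Vehicle wells lack this activation, and CD69 gating retains it.

Remedy: Regate before modelling. Starting with viable CD3+ singlets, exclude TCRγδ+ and Vα7.2+CD161-high cells, then select CD8+ cells. Compute the IFN-γ+ percentage of this population, subtract its vehicle counterpart, and use that value in the regression. If the files lack those markers, restimulate reserve cells for about eight hours. Do not apply one correction factor to everyone, because MAIT abundance varies by person.

Verification: Confirm that paired wells contain similar MAIT proportions, then fit the model with and without exclusions. An age difference that disappears after exclusion should not be reported as weaker conventional CD8 memory.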